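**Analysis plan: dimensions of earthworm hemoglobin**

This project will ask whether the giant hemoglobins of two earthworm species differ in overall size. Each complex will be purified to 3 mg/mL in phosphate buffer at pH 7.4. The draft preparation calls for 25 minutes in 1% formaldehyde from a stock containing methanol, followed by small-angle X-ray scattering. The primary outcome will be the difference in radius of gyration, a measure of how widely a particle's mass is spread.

The preparation will be validated before species are compared. Ten minutes in 1% formaldehyde is enough to aggregate or disrupt purified bovine serum albumin, ovotransferrin, tubulin and microtubules. That finding does not tell us how worm hemoglobin behaves, but a similar response could pass for a species difference.

For each species, untreated, fixed and matched methanol-only samples will be measured at 10 and 25 minutes, at the working concentration and in the working buffer. After background subtraction, a sample will count as altered if it gains intensity at scattering vectors below about 0.5 nm⁻¹ or loses oscillations relative to untreated protein.

An altered methanol control will trigger a repeat with methanol-free stock. If only the fixed sample is altered, we will try fresh bis(sulfosuccinimidyl)suberate (BS³), a cross-linker that preserves shape in those other proteins. We will begin at 1 mM for 30 minutes, quench with 20 mM Tris-HCl at pH 8, verify linkage by denaturing gel and recheck scattering.

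If nothing is altered, the draft preparation stands. Radii will be compared under a treatment that passes in both species.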